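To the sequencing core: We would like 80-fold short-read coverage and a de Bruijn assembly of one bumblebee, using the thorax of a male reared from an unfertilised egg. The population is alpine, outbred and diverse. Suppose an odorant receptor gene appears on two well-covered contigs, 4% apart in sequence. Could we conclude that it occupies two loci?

Sequencing error is the first thing people ask about, but it won't sustain a 4% difference at that coverage. Two similar contigs do raise another question, since alternative versions of one locus can be written out separately. That is probably why shattered assemblies of heterozygous diploids can grow by half while losing real sequence, and why we check their mapped depth and heterozygosity against expected values.

For that to happen, however, the sample must contain two alleles. A male bee from an unfertilised egg carries one chromosome set, however diverse his population, so your contigs cannot be allelic partners. You could read them as two loci in the ordinary way. Send the thorax, and we will run our standard assembly.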